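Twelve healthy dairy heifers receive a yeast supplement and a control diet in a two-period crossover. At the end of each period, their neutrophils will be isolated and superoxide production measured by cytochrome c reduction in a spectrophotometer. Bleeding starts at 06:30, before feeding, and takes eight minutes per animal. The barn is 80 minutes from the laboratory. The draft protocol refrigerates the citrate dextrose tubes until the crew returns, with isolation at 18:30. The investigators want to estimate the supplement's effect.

**Question 1. Will the draft protocol measure the cells as they were in the animals?**

It will not. Neutrophils are short-lived, and neither cold nor the choice between citrate dextrose and EDTA preserves them for a working day. Viability stays near 90% for about three hours and is around 80% by six, when the burst is already weaker. By twelve hours, expect a third or more to be apoptotic. Treating both periods alike does not rescue the design, because it would still compare deteriorated cells.

**Question 2. What schedule should replace it?**

Isolation must start within three hours of the first bleed, which means by 09:30. The bleeding window is 180 minutes minus packing, travel, handover and a margin. Allowing 10, 80, 10 and 20 minutes leaves 60. Twelve heifers need 96 minutes, so bleed six on each of two mornings, with three from each diet, and send the tubes by courier. Isolating at the barn would also work. Bleeding just before the crew leaves is acceptable only if timing relative to feeding stays constant. Record every delay, alternate the diets and keep each heifer's place in the order across periods.

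**Question 3. How should the investigators verify and report the procedure?**

They should first process paired tubes immediately and at the longest planned delay, since the limit rests on few animals and is not a sharp boundary. On a cytometer, they should stain with a granulocyte marker, annexin V and propidium iodide, excluding only debris by scatter. Viability equals double-negative neutrophils divided by all neutrophils. Tight gates and dye exclusion alone both overstate it. They should count individual preparations reaching 80%, because a good mean can hide failures.

In the main experiment, they should plot superoxide against delay and fix and report the medium's glucose. Glucose raises the burst and might mask an impairment, so running both 0 and 7.2 mM is worth considering.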